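Dear colleague,

Respiration assays can tell us whether fat cells gain capacity by living in the cool. Cells adapted to 31°C reach a higher maximum than controls when both are measured at 31°C. Measure both at the customary 37°C and the advantage can vanish, for reasons nobody knows.

Or consider turning human glial progenitors into dopamine neurons. The medium and chemical cocktail also used for fibroblasts yield few dopamine cells, while a simpler recipe yields many more. Possibly glia need less coaxing, being closer relatives of neurons.

In both cases, a condition applied evenly suits one candidate better, and the other gets underrated. That brings me to your plan.

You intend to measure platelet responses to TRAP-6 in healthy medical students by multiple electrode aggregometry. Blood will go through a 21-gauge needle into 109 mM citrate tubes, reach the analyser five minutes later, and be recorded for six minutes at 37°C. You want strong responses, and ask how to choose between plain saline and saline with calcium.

Whichever you choose will work at one fixed sample age, and options that respond differently to a setting can trade places when it moves. Your diluents correspond to the cell types, and your delay to the assay temperature or medium. Borrow a ranking from rested blood and you may lose signal, then take your students' platelets for sluggish.

The analogy cannot name the winner, which has to be learned from blood. Calcium helps once citrated blood has rested, but at five minutes its TRAP response is about 30% below its half-hour value. The saline response is already full, and appears to be the larger. The mechanism is unknown, and the evidence comes from one centre.

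So use plain 154 mM NaCl, mixing 300 µL with 300 µL of blood. First split samples from several donors, run both diluents at five and 30 minutes, and examine the paired differences. Should you later move testing to 30–120 minutes, include 3 mM CaCl₂.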